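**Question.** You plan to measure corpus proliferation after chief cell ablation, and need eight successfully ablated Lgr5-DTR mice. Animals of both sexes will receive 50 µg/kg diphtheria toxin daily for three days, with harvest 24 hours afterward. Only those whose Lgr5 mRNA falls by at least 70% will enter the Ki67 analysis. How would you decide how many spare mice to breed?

**Model answer.** The number depends on the inclusion rule, which assumes that a marker keeps its specificity in a disturbed tissue. If additional populations carry it, their contribution is mistaken for the target's. Thus a fly "brain" driver can produce a sleep change that probably originates in nerve cord neurons that it also labels.

Here, surviving gland and isthmus cells probably increase Lgr5 as the niche responds to damage. The rule could reject well-ablated animals, and extra breeding would merely supply more to reject.

Because Lgr5 mRNA may not fall at all despite almost complete ablation, replace the rule first. Published experience is mixed, so run a pilot comparing qPCR with staining for gastric intrinsic factor (GIF), backed by histology. Calculate depletion as 1 − (GIF-positive cells per gland ÷ vehicle mean). No cutoff is validated, so start from 80–90% and fix one using the pilot. Then divide eight by the fraction of mice that pass, and round up to get the total to dose.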